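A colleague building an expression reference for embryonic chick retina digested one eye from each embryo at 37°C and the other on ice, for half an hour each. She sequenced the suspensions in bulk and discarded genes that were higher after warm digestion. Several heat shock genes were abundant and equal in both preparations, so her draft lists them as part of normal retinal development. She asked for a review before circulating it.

RNA in a cell suspension combines what the tissue already held with what the cells made during digestion. Ice slows transcription, but heat shock genes can still respond, and cold can induce its own set. Her filter misses anything induced in both preparations, so the draft should call these transcripts unresolved in origin. Evidence on cold digestion is narrow, and she should test retina directly.

She should repeat both protocols in replicate with 10 mM 4-thiouridine for 30 minutes in darkness. Unlabeled digests will reveal background and any effect of the label on expression. Intact embryos, labeled equally long and immediately homogenized, will reveal normal turnover.

Treating the extracted RNA with iodoacetamide makes incorporated label read as T-to-C changes. After masking variants, she should divide each gene's conversions by its sequenced reference T bases and flag rates at least five standard deviations above the mean across genes. High labeling confined to the labeled digests points to induction. High labeling in intact embryos too may simply mean rapid turnover. Because incorporation is incomplete, unlabeled molecules are not necessarily old.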